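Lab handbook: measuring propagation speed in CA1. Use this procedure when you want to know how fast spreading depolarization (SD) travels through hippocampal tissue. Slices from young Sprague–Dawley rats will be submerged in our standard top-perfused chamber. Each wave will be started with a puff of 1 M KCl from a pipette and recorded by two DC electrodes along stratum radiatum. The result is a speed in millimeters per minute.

1. Line up both electrodes with the KCl pipette and measure their separation carefully. Errors in that distance pass straight into the speed. Keep the nearer electrode several hundred micrometers from the pipette, so that it sees a traveling wave.

2. Use the rats and chamber as listed. Mice and flow on both faces of the slice are called for when SD must arise spontaneously in submerged tissue in 0 Mg²⁺/5 mM K⁺, where young rat slices rarely if ever produce it. Here concentrated potassium starts the wave, so the spontaneous rate has no bearing on your yield.

3. Orient the slice so that the bath carries KCl away from the electrodes. This keeps the puff from depolarizing the recording sites directly.

4. Deliver a brief puff and look for a slowly recovering negative shift at each electrode in turn. If none appears, check the pipette and slice health, then lengthen the puff, since enough tissue must depolarize to launch a wave.

5. Divide the separation by the delay between the two onsets. Report that speed, and continue with the standard preparation.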